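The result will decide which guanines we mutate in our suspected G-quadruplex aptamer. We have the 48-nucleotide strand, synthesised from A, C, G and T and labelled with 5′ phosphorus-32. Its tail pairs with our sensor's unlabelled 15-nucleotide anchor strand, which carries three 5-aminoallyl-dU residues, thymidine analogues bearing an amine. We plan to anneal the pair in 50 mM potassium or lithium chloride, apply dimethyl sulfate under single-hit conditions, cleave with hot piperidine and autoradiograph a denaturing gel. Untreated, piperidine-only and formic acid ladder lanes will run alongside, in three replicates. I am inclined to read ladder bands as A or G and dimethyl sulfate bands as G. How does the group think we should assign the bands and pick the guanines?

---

Only molecules that retain the 5′ phosphorus-32 will show on your film, so each band measures the distance from the labelled end of the aptamer to a break. Formic acid removes both purines, and piperidine cuts at the resulting gaps, giving A plus G. Dimethyl sulfate methylates guanine at N7, which also leads to piperidine cleavage. It methylates adenine too, mainly at N3, but this workup leaves those bands much fainter, and your known sequence will identify them.

The anchor deserves a moment because its aminoallyl bases could react differently from thymidine. However, it carries no label and separates from the aptamer on a denaturing gel, so any fragments it yields are invisible. Its three amines could consume some reagent, but dimethyl sulfate is normally in vast excess over the DNA. They could also attach to an abasic site on the aptamer, but that linkage is reversible, and hot piperidine should displace it and cut the strand at the same position.

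Could pairing with the anchor imitate quadruplex protection? Watson-Crick pairing leaves guanine N7 exposed in the major groove, whereas a quartet uses N7 in a hydrogen bond. Tail guanines should therefore remain reactive, and any modest duplex effect should be similar in both salts. Potassium stabilises quartets far better than lithium, so your comparison isolates the protection you want at matched ionic strength.

That leaves bands that mislead through prior damage or overcutting. Your untreated and piperidine-only lanes will reveal existing breaks and alkali-sensitive sites, while single-hit conditions keep cuts near the label from hiding those farther along. Three replicates will show which differences are consistent.

I am confident that your reading is right, so go ahead as planned. Assign ladder bands as A or G and dimethyl sulfate bands as G, counting up from the 5′ end at the bottom of the gel. Mutate the guanines that are reproducibly weaker in potassium than in lithium, relative to each lane's total signal.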